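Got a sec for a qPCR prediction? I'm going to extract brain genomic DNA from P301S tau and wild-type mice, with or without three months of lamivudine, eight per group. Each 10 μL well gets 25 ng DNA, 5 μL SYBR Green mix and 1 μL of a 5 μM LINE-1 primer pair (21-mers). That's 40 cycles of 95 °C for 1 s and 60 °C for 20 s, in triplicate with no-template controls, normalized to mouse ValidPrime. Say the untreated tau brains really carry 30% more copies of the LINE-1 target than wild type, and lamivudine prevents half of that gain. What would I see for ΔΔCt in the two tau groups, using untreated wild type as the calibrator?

With near-perfect efficiency, ΔΔCt is −log2 of relative copy number, so 1.30 gives −0.38 and 1.15 gives −0.20.

SYBR also reports primer dimers and off-target products, which could blur those small shifts if they contributed signal at threshold. But 25 ng is roughly 8,000 haploid genomes, each carrying thousands of LINE-1 targets. Tens of millions of templates should cross threshold at roughly cycle 10 to 15, whereas dimers at your ordinary 500 nM primer concentration typically emerge around cycle 30 or later. Rare off-target templates are similarly swamped.

The simple prediction holds: expect about **−0.38 cycles for untreated tau and −0.20 for lamivudine-treated tau**.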